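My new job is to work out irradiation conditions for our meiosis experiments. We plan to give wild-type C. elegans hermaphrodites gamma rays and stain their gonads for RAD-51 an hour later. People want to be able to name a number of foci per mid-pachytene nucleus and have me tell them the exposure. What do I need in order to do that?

Above all, I need a curve of counted foci against dose. A table built on 2.3 breaks per Gy, with one focus for each, would have everyone underdosing. These nuclei pick up only about 0.7 foci per Gy across 10 to 30 Gy, so totals run from around a dozen to around 25. Why they fall short is still open, which means my table must say "foci" and never "breaks."

Labs don't all get the same yield, so I'll check ours with 0, 10 and 30 Gy, given 22 to 24 hours after L4. I'll fix at one hour, stain everything in one batch and count about six gonads per dose in deconvolved stacks.

If our slope is close to 0.7, I can subtract five from each requested count and divide by 0.7 for a first dose within that range. Otherwise, I'll work from our own line.

Large requests bring another problem, because by 60 Gy foci no longer favor the chromosome arms. Anyone who needs normal positions will get 30 Gy at most.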